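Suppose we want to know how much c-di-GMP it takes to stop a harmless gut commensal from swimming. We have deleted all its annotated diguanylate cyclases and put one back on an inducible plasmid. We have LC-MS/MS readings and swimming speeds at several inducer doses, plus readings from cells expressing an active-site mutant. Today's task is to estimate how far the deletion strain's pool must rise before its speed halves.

A rise needs a starting point, and we haven't measured one. Dead cyclase can drive a nearly wild-type pool below detection, inflating our answer. Why would a pool remain? Among other possibilities, a pseudogene may still produce a catalytic domain encoded beyond its premature stop. So grow the deletion strain with empty vector, matching inducer, antibiotic and growth phase. Measure its speed and c-di-GMP, then subtract that concentration from the concentration at half that speed. Laboratories disagree about these effects, so compare mutant with empty vector in your own cells.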